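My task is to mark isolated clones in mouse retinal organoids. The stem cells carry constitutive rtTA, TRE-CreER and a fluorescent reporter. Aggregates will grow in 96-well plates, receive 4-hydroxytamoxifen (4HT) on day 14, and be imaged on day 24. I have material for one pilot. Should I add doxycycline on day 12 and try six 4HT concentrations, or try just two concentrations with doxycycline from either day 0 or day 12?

Six concentrations would give a nicer curve, but every well would then differentiate for twelve days with its inducible promoter unused. Cells that develop with such a promoter off can lose the ability to turn it on, probably by silencing it epigenetically.

For me, that would mean little CreER on day 14. The curve would lie flat, and I might decide that 4HT penetrates organoids poorly, or that I need a new reporter.

I don't know that cultures do this. What I have is the behavior of mouse embryos with rtTA and TRE-CreER at Rosa26: for sparse retinal labeling, doxycycline must begin on embryonic days 2–4, though 4HT isn't given until days 10–12. Piling on 4HT doesn't repair a late start. I can't convert those dates into culture days, but they tell me which variable to settle first.

I'll take the second design. Both arms will get the same doxycycline concentration through day 15, and each will include wells without 4HT, because prolonged induction could mark clones prematurely. If inducibility fades, the day 0 arm should label better at both concentrations. I would then keep the early start, reducing doxycycline or delaying it slightly if the wells without 4HT show label, and refine the 4HT afterwards.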